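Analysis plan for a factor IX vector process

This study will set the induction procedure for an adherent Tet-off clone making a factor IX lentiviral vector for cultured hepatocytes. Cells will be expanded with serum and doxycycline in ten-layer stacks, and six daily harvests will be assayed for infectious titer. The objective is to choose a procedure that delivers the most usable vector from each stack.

**Rationale.** The customary rinse at induction will be tested before it is adopted. In stacks of pooled GPRTG cells making WAS vector, grown with serum and 1 ng/mL doxycycline, rinsing is unnecessary for induction and reduces both yield and consistency. The same has yet to be shown for a different clone or transgene.

**Design.** Six matched ten-layer stacks will be assigned at random to two groups. Three will be drained, rinsed and given doxycycline-free medium, and three will receive that medium directly after draining. All will be fed daily, with volume, infectious titer and detached cells recorded each day.

**Analysis.** The primary outcome for each stack will be the sum of titer × volume over all six harvests. Individual totals, group means and their spread will be reported. Early or peak titers will not determine the choice, because an initial lead may not last. Detached-cell counts will aid interpretation but cannot prove a cause.

**Decision.** We will retain the rinse if the rinsed group leads in cumulative yield at the sixth harvest, and omit it otherwise.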